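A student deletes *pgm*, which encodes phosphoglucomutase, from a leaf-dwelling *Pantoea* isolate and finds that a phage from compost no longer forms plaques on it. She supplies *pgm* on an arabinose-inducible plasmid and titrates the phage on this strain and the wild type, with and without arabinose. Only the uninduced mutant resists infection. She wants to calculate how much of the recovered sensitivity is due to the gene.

The usual comparison, induced against uninduced, changes expression and sugar together. Let E be the titer divided by the wild-type titer on the same medium. Then:

E(gene, induced) / E(vector, uninduced) = [E(vector, induced) / E(vector, uninduced)] × [E(gene, induced) / E(vector, induced)].

The first factor belongs to arabinose, and only the second belongs to *pgm*. The first can be large even without a known bypass or measurable polysaccharide recovery. She must therefore titrate on the empty-vector mutant with arabinose. If the second factor is near one, complementation remains unproven.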